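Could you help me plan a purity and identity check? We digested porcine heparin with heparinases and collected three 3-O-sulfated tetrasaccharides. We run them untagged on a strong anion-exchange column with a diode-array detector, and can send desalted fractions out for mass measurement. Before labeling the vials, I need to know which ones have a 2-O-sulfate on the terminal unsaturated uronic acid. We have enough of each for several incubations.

Treat each with Δ4,5 2-O-sulfatase alone, beside an untreated aliquot. A 2-O-sulfated peak should give way to an earlier one, which you should confirm is 79.96 Da lighter. An unchanged peak probably has a free 2-OH. Then compare your spectra with known compounds of both types under identical conditions, since terminal 2-O-sulfation lowers the maximum near 232 nm by about 2 nm. Label a vial as tentative unless both tests agree. Do not infer sulfation from resistance to Δ4,5-glycuronidase, which often leaves these tetrasaccharides intact even when that position is free.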